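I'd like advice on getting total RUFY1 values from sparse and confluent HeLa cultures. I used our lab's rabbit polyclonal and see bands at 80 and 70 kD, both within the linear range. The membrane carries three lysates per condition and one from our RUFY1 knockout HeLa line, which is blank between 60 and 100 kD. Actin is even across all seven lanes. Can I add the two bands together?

Yes, you can add them. Summing misleads when a band at an isoform's size remains after the target is removed, as the 70 kD band does in HeLa with Santa Cruz sc-398740. Your polyclonal gives neither band in the knockout lane, so both count as RUFY1.

For each band, subtract the local background mean from the band mean and multiply by the box area, with bands displayed bright. Add the two values, divide by actin, and express each lane relative to the average of the sparse cultures. Report that as total RUFY1.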